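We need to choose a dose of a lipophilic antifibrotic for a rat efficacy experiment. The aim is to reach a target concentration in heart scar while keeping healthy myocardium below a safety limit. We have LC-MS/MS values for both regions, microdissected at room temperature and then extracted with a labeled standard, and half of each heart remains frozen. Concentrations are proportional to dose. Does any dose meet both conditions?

The standard arrived after dissection, so earlier losses and unreleased drug go unseen. Each reading is therefore M = f × C, where recovery f may differ enough between tissues to reverse their ranking. Trimmed homogenates from the same hearts approximate C, so estimate each tissue's f as the geometric mean of M/homogenate. Then C = M/f, and for tested dose D:

Minimum dose = D × target × f(scar) / M(scar).

Maximum dose = D × limit × f(healthy) / M(healthy).

Choose a dose only if the minimum lies below the maximum, allowing for uncertainty in both factors.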